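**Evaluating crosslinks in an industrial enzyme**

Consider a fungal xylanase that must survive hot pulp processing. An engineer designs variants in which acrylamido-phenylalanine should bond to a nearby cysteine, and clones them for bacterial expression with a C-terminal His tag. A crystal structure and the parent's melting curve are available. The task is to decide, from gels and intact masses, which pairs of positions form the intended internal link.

The purification route must be settled before the positions can be compared. Although a C-terminal tag conveniently excludes amber-truncated chains, tagging followed by nickel chromatography can leave proteins bearing this electrophile as dimers and oligomers. A sound design then resembles a failure.

Begin with genes that encode no tag, because later cleavage may come after chains have joined. Purify by ion exchange, selecting resin and pH from the enzyme's isoelectric point and stability. A basic xylanase may suit cation exchange at pH 6, as myoglobin does. Discard truncated fractions, concentrate, and hold overnight near pH 8.5 to promote stapling before returning to neutral buffer.

Next, quantify monomer and dimer by SDS-PAGE against the parent. Acrylamide stapling leaves the mass unchanged, so treat with iodoacetamide: each free cysteine gains 57 Da. Where closure is partial, substitute chloroacetamido-phenylalanine before relocating the pair. Always confirm stability and activity.

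This default rests on limited experience with myoglobin, and its mechanism is unresolved. For an enzyme that purifies poorly untagged, compare both routes directly.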